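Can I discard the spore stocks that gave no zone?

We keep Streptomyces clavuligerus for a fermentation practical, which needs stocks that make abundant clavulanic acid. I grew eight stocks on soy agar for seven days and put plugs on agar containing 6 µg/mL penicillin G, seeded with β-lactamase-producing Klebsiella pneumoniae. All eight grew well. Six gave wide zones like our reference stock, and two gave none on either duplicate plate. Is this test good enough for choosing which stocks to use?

Best answer: Yes, your usual plates are adequate for this choice.

A blank at 6 µg/mL can mislead when the question is whether a strain makes any β-lactamase inhibitor at all. With so little penicillin present, partly inhibited enzyme probably still protects the lawn, so a weak producer can look inactive beside an excellent control. Someone searching for new producers should therefore compare 0, 6 and 60 µg/mL before scoring a negative.

Your practical needs abundant clavulanic acid, and that is what 6 µg/mL detects well. A stock that made only a trace would be rejected anyway, so a higher dose would not change your decision. Carry on as follows.

1. Grow the stocks and your reference on the same batch of soy agar, and sample them together around days 7–8, as you did.

2. Add 10 µL of 60 mg/mL penicillin G per 100 mL of cooled molten agar, seed it with the indicator and pour to an even depth. Pour a matching plate without penicillin.

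3. Place equal-sized plugs on both plates, including the reference and a sterile agar plug, and incubate as usual.

4. Check that the lawn is confluent, the sterile plug gives no zone and the reference gives its normal zone.

5. Keep stocks whose zones resemble the reference and depend on penicillin. Clearing without penicillin indicates an antibiotic, which could mask the inhibitor, so run that plate if you have not already.

6. If you need to confirm the compound or measure its yield, use HPLC of an imidazole-derivatized aqueous extract. A zone alone does not identify clavulanic acid.

Record the two blanks as "not detected on soy agar, day 7, 6 µg/mL penicillin G" and drop them from the practical. Choose your working stocks from the other six.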